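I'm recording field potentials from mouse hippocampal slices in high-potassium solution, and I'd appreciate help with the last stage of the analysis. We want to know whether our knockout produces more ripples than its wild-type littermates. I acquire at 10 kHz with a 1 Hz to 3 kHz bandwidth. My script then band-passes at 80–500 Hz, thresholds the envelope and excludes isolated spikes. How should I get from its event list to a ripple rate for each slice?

Sort the events by their unfiltered frequency before comparing genotypes. Your script can also catch intense gamma bursts, whose brevity spreads power into your passband, so extra gamma in the knockout would masquerade as extra ripples.

Run a Stockwell transform on a one-second window of the original trace, and examine power at each event's envelope maximum. Let the peak search extend from 500 down to 60 Hz, taking care of mains interference beforehand. Count 80 to under 250 Hz as ripples, and list slower and faster events separately. I can't predict the gamma share in slices, so calculate it for both genotypes.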